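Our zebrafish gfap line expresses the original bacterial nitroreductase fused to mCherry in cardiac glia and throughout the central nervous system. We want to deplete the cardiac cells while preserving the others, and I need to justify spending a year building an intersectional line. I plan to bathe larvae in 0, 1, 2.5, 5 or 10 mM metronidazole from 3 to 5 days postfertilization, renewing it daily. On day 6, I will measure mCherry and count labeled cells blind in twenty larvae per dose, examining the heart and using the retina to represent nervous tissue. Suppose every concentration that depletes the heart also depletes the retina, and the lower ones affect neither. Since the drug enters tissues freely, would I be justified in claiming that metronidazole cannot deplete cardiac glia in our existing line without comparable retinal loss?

Twenty larvae per dose, counted blind, would make a credible case that these baths cannot spare the retina. Your claim is about the drug in general, however, and you would have tried only one means of delivering it. A drug that can enter the retina kills cells there only if enough arrives.

There is a working alternative, suggested by experiment and not by any calculation. Metronidazole injected into the caudal vein can reduce cardiac glia while leaving the retinal signal apparently unchanged. That vein drains to the heart, which may give it a brief high dose, although the mechanism is unconfirmed and the support for sparing is slight.

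I would withhold the claim and try that route first. Inject a small range of doses, once or daily over days 3 to 5, alongside vehicle injections, and score heart and retina on day 6 as planned. Take the lowest effective exposure and judge sparing by whether the retinal confidence interval rules out an important loss. Examine the brain and spinal cord too. If those tissues hold up while the cardiac cells disappear, your existing line will do the job.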